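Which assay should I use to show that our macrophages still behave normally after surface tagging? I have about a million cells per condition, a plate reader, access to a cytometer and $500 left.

I'd use an LPS challenge with a TNF ELISA, because it shows both whether tagging activates the cells and whether they still respond.

Plate untreated, vehicle and tagged cells at 50,000 per well in a 96-well plate. Give triplicate wells 0, 1 or 100 ng/mL LPS and collect supernatants at 4 to 6 hours. The low dose catches changes that saturation hides. This takes 450,000 cells per condition, and an uncoated ELISA kit usually costs roughly $250 to $400. Test a few dilutions first, since stimulated samples often need tenfold or more.

Use another 100,000 cells for viability by flow with propidium iodide or DAPI. Depending on your claim, the remainder could go toward one of these:

- Phagocytosis is the best addition if your project concerns uptake. Give ten fluorescent beads per cell for an hour and read by flow, with a control on ice to estimate surface binding.
- The Griess assay is a cheaper substitute for the ELISA in mouse cells. Read nitrite at 540 nm after 24 hours with LPS and interferon gamma. It works poorly for human macrophages.
- CD86 staining at 24 hours is worthwhile if you already own the antibody. Prioritize it if your tag is an adamantane sugar, which can activate RAW 264.7 cells without giving a Griess signal.

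Repeat on three days if cells allow, freezing supernatants to assay together. Decide beforehand what counts as normal, such as a response within 25% of vehicle.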